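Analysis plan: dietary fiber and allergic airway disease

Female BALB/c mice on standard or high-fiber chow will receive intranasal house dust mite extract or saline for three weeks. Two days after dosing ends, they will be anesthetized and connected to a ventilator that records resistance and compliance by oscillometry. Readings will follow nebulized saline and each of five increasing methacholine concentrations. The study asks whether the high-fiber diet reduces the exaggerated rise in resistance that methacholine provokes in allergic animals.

Oscillometry will supply the primary outcome. It can mislead in this model when the question concerns baseline compliance, which appears only about 3% lower even when a full-range loop from degassed lungs would show a loss near 35%. Our question concerns the resistance response to methacholine. Oscillometry follows that response well, and full-range compliance does not measure it, so the standard challenge will proceed.

1. We will set group sizes from the variability of pilot resistance responses and the smallest diet effect worth detecting. Diet is assigned by cage, so each group will include several cages.
2. An operator unaware of group assignments will calibrate the instrument with each cannula and test mice in random order.
3. After confirming deep anesthesia and a leak-free connection, the operator will give identical recruitment inflations and record baseline mechanics. Ventilation settings will be the same across groups.
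4. Saline will be nebulized first, followed by methacholine in ascending order. Aerosol duration, reading times, and intervals between doses will remain fixed.
5. We will reject readings affected by breathing efforts or poor model fit, using criteria chosen in advance, and retain each animal's peak valid resistance at each concentration.
6. Log resistance will be analyzed in a mixed model containing diet, exposure, concentration, and their interactions, with random effects for cage and mouse.
7. We will confirm that allergen increases the response on standard chow. We will then estimate how much the high-fiber diet changes that increase and give a 95% confidence interval.

The report will state its conclusion in terms of airway responsiveness. Compliance recorded before the challenge will be tabulated as oscillometric Crs for description, without any claim about compliance across the whole volume range.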